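Fly neurons with synaptic release blocked may branch much like controls carrying an inactivated blocker, which invites the verdict that release is irrelevant. Yet the inactivated protein can nudge branching too, perhaps because some activity remains, and a subtle effect disappears.

Likewise, a procedure for making volunteers feel detached can look ineffective beside a nature video, because watching alone in low light also produces detachment. Reading an article makes a better control. A small gap can mean that both groups moved.

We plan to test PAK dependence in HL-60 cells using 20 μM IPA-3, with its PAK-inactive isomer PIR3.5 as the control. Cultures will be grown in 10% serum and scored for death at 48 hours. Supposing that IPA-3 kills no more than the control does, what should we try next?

A difference between two treated groups cannot show how far either has moved from normal. PIR3.5 occupies the place of the inactivated protein and the video, and in HL-60 it can kill about three times as many cells as IPA-3, for unknown reasons. Calling IPA-3 ineffective or off-target would be unjustified.

Test the control next, as every new line requires. Set vehicle beside both compounds at 5, 10 and 20 μM. Keep density fixed and measure IPA-3's own fluorescence after an hour, because weak killing may reflect low uptake. If PIR3.5 is toxic, stop subtracting it. Use genetic depletion and an unrelated inhibitor, and credit PAK only if comparable suppression of its activity reproduces the death.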